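Skimming a catalogue of SVA insertions, I might assume that these mobile DNA elements never carry very short pieces of neighbouring sequence. But a search that demands a minimum length and a unique genomic match removes tiny and shared pieces itself. Generally, a strict entrance test makes its survivors seem to confirm the assumption behind it.

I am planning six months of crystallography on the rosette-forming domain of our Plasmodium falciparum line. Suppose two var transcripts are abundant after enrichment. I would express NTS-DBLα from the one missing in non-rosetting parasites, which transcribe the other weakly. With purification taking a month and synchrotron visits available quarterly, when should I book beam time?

My timetable assumes that an adhesin must be missing from the control. That is my length cutoff, and the weakly shared transcript is the short segment that nobody inspects. I could solve a beautiful structure and interpret a binding surface that has nothing to do with rosetting.

The DNA segments can be recovered by realignment, but my answer needs bench work. Even staining of nearly every mature infected cell would not clear my exclusive variant. It could be a passenger, probably displayed with the adhesin, as a few cultured lines suggest.

I will purify both domains in month one, test erythrocyte binding at 100 µg/ml, and start both immunisations together. Then I will compare rosette disruption with 0.1–100 µg/ml IgG. I should book the later visit, leaving time for binding, disruption and staining to identify which protein deserves it.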